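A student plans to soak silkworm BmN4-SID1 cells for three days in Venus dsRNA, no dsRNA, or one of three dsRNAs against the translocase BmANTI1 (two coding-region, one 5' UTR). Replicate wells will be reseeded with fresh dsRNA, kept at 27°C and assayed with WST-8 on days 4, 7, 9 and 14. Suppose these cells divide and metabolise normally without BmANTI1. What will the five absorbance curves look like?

I'll trace the signal from its source. Cells metabolise nutrients to make NADH and NADPH, whose electrons pass through a mediator to WST-8 outside the cell. The resulting formazan is soluble and stays in the medium that is read, so none is lost in washing or left behind as crystals. Absorbance therefore reflects cell number multiplied by reducing activity per cell.

Could losing an ADP/ATP translocase divert those electrons without changing cell number? In principle it could, by altering respiration, but the supposition is that both division and metabolism remain normal, so neither factor changes.

Could the dsRNA itself reduce the number of cells carried through reseeding? SID-1 lets it in, but insect cells lack the vertebrate interferon response, and I expect little toxicity at ordinary soaking doses. Venus would reveal a general burden, while an off-target effect would probably separate just one of the three BmANTI1 curves. Neither seems likely to be large.

I expect five essentially overlapping curves, rising from day 4 through days 7 and 9, and perhaps flattening together by day 14 as the wells fill or the assay saturates. Both coding-region dsRNAs and the 5' UTR dsRNA should track the Venus and untreated wells, even with efficient knockdown.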